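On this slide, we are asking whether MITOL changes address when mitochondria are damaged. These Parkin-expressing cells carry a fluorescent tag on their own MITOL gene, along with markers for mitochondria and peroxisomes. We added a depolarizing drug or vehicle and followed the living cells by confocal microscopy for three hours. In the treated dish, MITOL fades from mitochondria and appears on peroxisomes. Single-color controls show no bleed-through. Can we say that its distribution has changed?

Yes, we can. You would hesitate if these signals came from a homogenate, because tagged MITOL can come off mitochondria during fractionation, possibly through continued p97 activity. But these cells were never broken, so release after lysis cannot contribute. Analyze the images as usual. Subtract background, outline each organelle using its marker, and exclude regions where the two overlap. Divide the MITOL intensity in each compartment by the whole-cell intensity, then compare treatment with vehicle across independent experiments. Leave p97 inhibitors out of this measurement, since they would block the relocation itself.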